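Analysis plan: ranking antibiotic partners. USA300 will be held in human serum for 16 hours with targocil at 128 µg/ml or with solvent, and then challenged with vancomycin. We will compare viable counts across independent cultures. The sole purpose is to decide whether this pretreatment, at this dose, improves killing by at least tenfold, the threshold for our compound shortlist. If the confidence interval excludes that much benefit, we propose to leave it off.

The proposed comparison is sufficient. Targocil at this dose leaves D-alanylated wall teichoic acid elevated in serum-held USA300, which matters when unchanged killing is used to dismiss the polymer's rise as a cause. Our question, however, is only whether the pretreatment improves killing. Viable counts answer that directly, whatever the reason for the polymer staying high, and no polymer measurement would alter the ranking. We will estimate the difference in log survival between targocil and solvent, and omit the pretreatment from the shortlist if its confidence interval excludes a tenfold benefit.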